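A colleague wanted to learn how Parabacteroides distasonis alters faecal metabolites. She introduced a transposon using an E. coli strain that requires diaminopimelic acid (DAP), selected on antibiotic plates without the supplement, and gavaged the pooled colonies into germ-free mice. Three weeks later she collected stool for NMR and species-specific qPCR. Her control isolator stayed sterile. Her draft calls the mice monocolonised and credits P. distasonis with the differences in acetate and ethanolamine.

Review: The word "monocolonised" has not yet been earned. Her qPCR establishes that the recipient arrived, and the sterile controls never received the library. Neither addresses whether the donor came along. It usually resists the selection antibiotic, and residual DAP, cross-feeding or escape from auxotrophy might let it persist. Carryover can occur, although its mechanism and metabolic impact are not established. Here it matters because E. coli produces acetate and consumes ethanolamine.

The most useful addition is shotgun profiling of her existing stool DNA, run beside germ-free samples, extraction blanks and a sample spiked with donor. Strain markers and culture should back up any positive. She should also spread the actual gavage stock on aerobic plates with and without DAP, although empty plates would not excuse her from testing the mice.

Finding only the recipient would justify her wording, with a detection limit. Finding donor would require reporting both loads and repeating the key comparisons with pure wild type. Until then, she should write "mice given the library" and acknowledge that carryover was not excluded.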